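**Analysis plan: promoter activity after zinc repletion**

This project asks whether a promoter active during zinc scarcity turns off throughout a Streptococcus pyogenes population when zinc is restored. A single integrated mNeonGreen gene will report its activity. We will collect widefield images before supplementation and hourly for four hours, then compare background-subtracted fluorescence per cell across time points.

The primary analysis will use a reporter carrying the species' ssrA degradation tag with an LDD ending. We reject the conventional ASV ending because it would leave cells scarcely detectable before zinc is added. LDD, though commonly assumed stable, should preserve visibility and shed around half its fluorescence in three hours without synthesis. Because that expectation comes from a single strain and promoter, we will first require clear separation from promoterless cells and measure decay under a translation block. We will interpret dimming against that reference, allowing for dilution by growth.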